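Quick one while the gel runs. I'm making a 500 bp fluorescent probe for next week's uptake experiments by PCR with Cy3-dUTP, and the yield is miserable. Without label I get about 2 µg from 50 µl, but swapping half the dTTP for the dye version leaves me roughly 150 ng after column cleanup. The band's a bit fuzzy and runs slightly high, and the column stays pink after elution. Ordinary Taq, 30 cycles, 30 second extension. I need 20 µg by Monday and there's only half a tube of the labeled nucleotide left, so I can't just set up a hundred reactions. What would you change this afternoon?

Cut the Cy3-dUTP to 10%. Heavy labeling stalls Taq and probably explains both the fuzzy band and the pink column.

1. Test 5%, 10% and 20% substitution, keeping dTTP plus Cy3-dUTP at 200 µM.
2. Extend for two minutes, using about 1 ng of purified unlabeled amplicon as template.
3. Elute twice with 60°C buffer, waiting five minutes each. Compare equivalent amounts before and after cleanup on a gel, since pink could just be free nucleotide. If product is disappearing, ethanol precipitate and desalt instead.
4. Check absorbance at 260 and 550 nm, then scale up the best. At 1 µg each, twenty reactions at 10% use only four original reactions' worth of dye.

Also order a 5′ Cy3 primer today. It gives nearly normal yields and is the better route if one dye per molecule is bright enough.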